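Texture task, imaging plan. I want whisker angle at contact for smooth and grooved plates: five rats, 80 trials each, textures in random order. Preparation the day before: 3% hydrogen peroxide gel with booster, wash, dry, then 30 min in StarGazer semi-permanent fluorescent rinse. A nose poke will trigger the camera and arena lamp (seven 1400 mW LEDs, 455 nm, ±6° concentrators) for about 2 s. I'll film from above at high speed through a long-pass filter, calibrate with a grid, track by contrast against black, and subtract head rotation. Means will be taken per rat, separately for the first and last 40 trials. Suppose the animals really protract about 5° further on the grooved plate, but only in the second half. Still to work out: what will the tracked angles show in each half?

The tracked angles should show essentially no texture difference in the first 40 trials, and about 5° more protraction on the grooved plate in the last 40, with some scatter among rats.

Dye fading could hide a late effect if the whiskers became too dim to follow. However, the lamp is on for only about 160 seconds per rat, spread over the arena, and moderate fading lowers contrast without moving the shaft's centreline. Random ordering also gives both textures the same exposure. Subtracting head rotation isolates protraction, and averaging roughly 20 trials per texture in each half reduces whisk-to-whisk variation, so the means should follow the real change.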